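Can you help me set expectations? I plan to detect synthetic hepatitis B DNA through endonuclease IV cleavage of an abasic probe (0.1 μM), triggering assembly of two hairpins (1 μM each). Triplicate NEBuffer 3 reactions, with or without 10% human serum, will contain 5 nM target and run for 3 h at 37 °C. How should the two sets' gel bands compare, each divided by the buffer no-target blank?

Let's start with what makes the band. Target pairs with the probe, endonuclease IV cuts the abasic site, and the released fragment drives hairpin assembly. With target recycling and 3 hours, we should get substantial product from 5 nM.

Now we add serum and ask whether its nucleases could destroy the DNA or its proteins inhibit the enzyme. We have diluted it tenfold, and NEBuffer 3 still sets the pH and magnesium, while its fairly high salt disfavours DNase I. The hairpins are also largely paired and abundant. To lose the band, we would need extensive degradation or strong inhibition, whereas modest losses are more likely, and an endpoint approaching saturation would soften their effect.

Could serum instead trigger assembly without target? Nicked hairpins or probe might leak, and a buffer blank would not correct for that. However, scattered cutting is an inefficient way to produce the right trigger, so we expect little against the target-driven signal. A serum no-target lane would measure it.

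We should therefore see product bands at the same position and with similar normalised intensities, both clearly above the blank. Serum may be slightly weaker, by perhaps 10 to 20% as a rough estimate. Because the denominator is shared, normalising preserves that comparison.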